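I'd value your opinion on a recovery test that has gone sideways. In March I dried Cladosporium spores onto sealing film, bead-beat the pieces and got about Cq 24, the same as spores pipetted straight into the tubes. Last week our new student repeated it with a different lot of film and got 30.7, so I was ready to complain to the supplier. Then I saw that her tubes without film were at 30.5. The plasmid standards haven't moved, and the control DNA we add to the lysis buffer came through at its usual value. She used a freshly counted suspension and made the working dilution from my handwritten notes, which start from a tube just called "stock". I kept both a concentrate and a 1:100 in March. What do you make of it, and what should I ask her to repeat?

My bet is that she started from the 1:100 where your notes meant the concentrate, or made her fresh suspension to the equivalent strength. A hundredfold dilution costs about 6.6 cycles, and her tubes without film are 6.5 later than yours.

The film looks fine, since it adds only 0.2 cycles. The unchanged standards and control DNA argue against qPCR trouble, inhibition or purification losses. Free DNA cannot test spore breakage, however, so weaker lysis is the runner-up.

I would ask her to do the following:

1. Calculate spores per tube from her count and actual volumes, and compare that with your March figure. This may settle it without bench work.

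2. Recount the suspension, mixing just before pipetting, and extract the intended March dose alongside her previous working dilution, in triplicate without film and with a blank. Values near 24 and 30.5 would confirm the dilution error.

3. If a verified dose still gives about 30, check the beads, speed and beating time against yours, then extract the same suspension side by side. If you both get 30, revisit your March count and the age of the cultures.

Once she gets about 24, repeat the film comparison at that dose. Replace "stock" in the protocol with spores per µL, and let her know the ambiguity was in the notes.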